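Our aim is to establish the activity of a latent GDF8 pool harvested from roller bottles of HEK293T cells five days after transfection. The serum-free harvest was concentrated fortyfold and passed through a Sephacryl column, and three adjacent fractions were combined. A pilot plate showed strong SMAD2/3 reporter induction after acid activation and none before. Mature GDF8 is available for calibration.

Direct calibration of the activated pool is customary, but it would count any acid-activated host factor as GDF8. Latency and dose dependence cannot separate the two. Our endpoint will therefore be the activity removed by the selective antagonist GASP1, expressed in mature GDF8 equivalents.

An equal empty-vector harvest will be concentrated fortyfold and the same three fractions collected. This mock, the pool and buffer will be neutralized after one hour at pH 2.5. Treated and untreated aliquots will be assayed at subsaturating dilutions with and without 100 nM GASP1, which must silence comparably dosed standard.

After converting readings to concentrations, we will compute (unblocked − blocked) × dilution factor. Acceptance requires consistent estimates across dilutions and recovery of standard from activated mock. Resistant activity should approximate that mock, while buffer will reveal pH artifacts. This background is poorly characterized, so we will assume no fixed correction and will repurify if it predominates.

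We will corroborate the result without acid, using reporter cells transfected with the protease TLL2 one day before dosing. Controls will comprise mock, GASP1 and cells without TLL2. Activation efficiency may differ between routes.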